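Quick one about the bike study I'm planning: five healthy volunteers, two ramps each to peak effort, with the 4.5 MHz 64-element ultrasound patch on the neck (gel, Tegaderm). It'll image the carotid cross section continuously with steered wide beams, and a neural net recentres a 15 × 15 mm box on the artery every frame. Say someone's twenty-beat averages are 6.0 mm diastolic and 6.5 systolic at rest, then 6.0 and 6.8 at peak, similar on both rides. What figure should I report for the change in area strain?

The patch can tilt during hard pedalling, making the carotid section slightly oblique. However, a steady tilt scales systolic and diastolic dimensions equally and cancels in their ratio, while twenty-beat averaging damps wobble. Your unchanged diastolic diameter and matching rides also argue against an important shift, so I'd use the numbers as they stand.

For a circular lumen, area strain is (systolic diameter / diastolic diameter)² − 1. That gives 17.4% at rest and 28.4% at peak. Report an increase of about 11 percentage points for this volunteer, from roughly 17% to 28%, which is about 1.6 times the resting value.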